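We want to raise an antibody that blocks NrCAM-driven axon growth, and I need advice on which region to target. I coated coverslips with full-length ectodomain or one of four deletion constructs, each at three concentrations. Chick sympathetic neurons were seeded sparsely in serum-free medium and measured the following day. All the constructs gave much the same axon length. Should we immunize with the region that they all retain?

Matching lengths like these can arise when every coverslip offers the same unintended substrate. Cells apparently condition glass with their own proteins, even overnight, sparsely seeded and without serum. An inactive construct can then look fully functional, so you cannot yet choose a region.

Check uncoated glass with your neurons, since experience of this effect is mixed across labs. Then compare the constructs on gold dot arrays whose surrounding glass is passivated with polyethylene glycol (PEG). Give each construct a membrane-proximal His tag and capture it on the dots through thiol-nitrilotriacetic acid and nickel. Use 1 µg/mL in PBS overnight at 4°C, then wash five times, 15 minutes each. This matches their orientation and nominal density.

Try spacings from 30 to 140 nm. For a hexagonal array with one molecule per dot, spacing d in nanometers yields 1.155 × 10⁶/d² molecules/µm². Require empty PEG-only controls, and confirm each construct's presence by immunostaining. Score attachment and extension separately, then favor a region whose deletion impairs growth at spacings where the full-length protein works.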